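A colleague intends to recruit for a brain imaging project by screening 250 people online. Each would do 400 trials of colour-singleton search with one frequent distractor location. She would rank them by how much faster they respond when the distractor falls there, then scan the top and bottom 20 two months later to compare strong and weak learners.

These groups may barely differ by scanning day. Although average suppression is robust, individual scores are unreliable. Without outliers, two-month retest reliability is near zero, with the frequent location usually changed.

She should first estimate split-half reliability with and without bivariate outliers, and retain distractor-absent trials, because high scorers also tend to show more capture on the same trials. If reliability is adequate, she can scan, reporting brain associations both unadjusted and adjusted for capture from separate trials. Otherwise, she should improve the screening task before booking the scanner.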